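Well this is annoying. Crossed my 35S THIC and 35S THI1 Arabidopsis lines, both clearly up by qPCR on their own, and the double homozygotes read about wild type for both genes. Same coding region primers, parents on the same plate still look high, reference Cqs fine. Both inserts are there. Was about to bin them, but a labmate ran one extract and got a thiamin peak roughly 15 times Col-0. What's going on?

Keep them. Most likely both transgenes work and the native copies are turned down, which your primers hide by counting both. Thiamin pyrophosphate (TPP) represses THIC through its 3′ UTR riboswitch, and THI1 can fall too, by an unknown route. Measure RNA and thiamin from the same tissue, at one time of day, in several doubles, both parents and Col-0.

1. Run transgene-specific primers (coding region to terminator), with Col-0 as the negative. Native repression isn't proven, so check it with native-only UTR primers, and see whether your construct retains the riboswitch.
2. Measure thiamin, its monophosphate and TPP separately. Most B1 is TPP, so total B1 will have risen far less than your peak. To exclude medium vitamins or a coeluting compound, grow without thiamin, spike with standard, and omit oxidation if using thiochrome.
3. Suspect 35S silencing, which stacking can trigger, if transgene transcripts are absent and thiamin repeats at wild type. Then try F1 plants or change one promoter.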